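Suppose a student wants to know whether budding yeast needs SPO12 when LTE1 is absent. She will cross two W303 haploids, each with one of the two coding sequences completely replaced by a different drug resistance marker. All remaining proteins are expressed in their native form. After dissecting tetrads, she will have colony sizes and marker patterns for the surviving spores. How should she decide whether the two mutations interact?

She should make the ordinary comparison of double and single mutants.

Some crosses need more preparation, because the allele carries something besides the change being tested. In W303, the untagged phosphosite allele net1-6cdk suppresses several heat-sensitive mitotic exit mutants, yet a C-terminally tagged version is briefly reported to worsen two of them. The cause could be the tag or a hidden strain difference. An interaction that rests on a tagged allele therefore calls for an untagged version in the same background.

Here both alleles are complete deletions and no protein is tagged, so there is no second version to build.

Score both markers in each tetrad, and infer the genotypes of dead spores from their surviving sisters, using the 2:2 segregation of each marker. Check that wild-type and single-mutant spores form colonies. Then see whether the double mutants consistently fail, as expected for this pair. If they do, report synthetic lethality between spo12Δ and lte1Δ. That alone doesn't identify which function of Spo12 is needed, but the cross should go ahead as planned.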